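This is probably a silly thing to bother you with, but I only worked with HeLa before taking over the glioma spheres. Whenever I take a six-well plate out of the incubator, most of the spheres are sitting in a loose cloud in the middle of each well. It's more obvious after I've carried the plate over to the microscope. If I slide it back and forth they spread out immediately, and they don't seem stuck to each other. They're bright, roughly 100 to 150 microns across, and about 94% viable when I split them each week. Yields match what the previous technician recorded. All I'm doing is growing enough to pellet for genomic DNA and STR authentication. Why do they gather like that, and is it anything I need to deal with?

Nothing is wrong, and you don't need to change anything. Unlike HeLa, the spheres aren't attached, so they go wherever the medium takes them. Carrying the plate sets up a gentle swirl in each round well, which creates an inward current along the bottom and sweeps the settled spheres into the middle. Tea leaves collect in the center of a stirred cup for the same reason.

Bright spheres of 100 to 150 microns that separate immediately, with 94% viability and normal yields, are a healthy culture. When you return the plate, slide it front to back and side to side on the shelf to spread them out, since spheres left touching can eventually fuse. Keep to your weekly split, going earlier only if they grow much beyond 200 microns or develop dark centers.

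The gathering is actually handy when you harvest:

1. Swirl the plate to center the spheres, then pipette them into a tube. About a million cells is ample for STR profiling, and there's no need to dissociate them.
2. Spin at about 300 g for five minutes and wash once with PBS.
3. Remove the liquid, then extract the DNA or freeze the pellet at minus 80 °C.

Ask the originating lab for its STR profile if you don't have it, because patient-derived lines aren't always in public databases.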